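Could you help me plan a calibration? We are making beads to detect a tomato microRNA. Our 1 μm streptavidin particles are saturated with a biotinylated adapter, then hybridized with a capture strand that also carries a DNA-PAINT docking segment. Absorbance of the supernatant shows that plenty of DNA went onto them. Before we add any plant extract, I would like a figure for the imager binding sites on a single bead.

Count individual imager arrivals over each whole bead, and convert them to sites by simulation. Absorbance includes unreachable strands, and accessible sites may number only hundreds, around a thousandth of rated capacity. That shortfall is documented for just one product, so check yours.

Record with inclined illumination and an astigmatic lens, starting at 500 pM for 30 minutes. Join consecutive detections of one spot into one event. Using origami-derived rates, simulate events against site number, then read each bead's count backward from that curve. Confirm that another imager concentration gives the same answer.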